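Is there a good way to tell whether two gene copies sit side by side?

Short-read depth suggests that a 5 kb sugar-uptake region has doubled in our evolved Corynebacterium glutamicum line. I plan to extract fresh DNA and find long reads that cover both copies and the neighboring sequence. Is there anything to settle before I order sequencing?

The usual first choice is a mechanical prep, but its 2–8 kb fragments cannot span both copies, and detergent-only lysis tends to fail. Aim for roughly 20 kb by treating the pellet with Zymolyase (30 units in 2 ml), 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80. Allow 30 minutes at 50°C, then 3 hours at 37°C. Your cells lack the glucanase's yeast target, but the product also contains protease, which may explain its effect. Evidence is sparse, so check fragment size alongside a no-enzyme control.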